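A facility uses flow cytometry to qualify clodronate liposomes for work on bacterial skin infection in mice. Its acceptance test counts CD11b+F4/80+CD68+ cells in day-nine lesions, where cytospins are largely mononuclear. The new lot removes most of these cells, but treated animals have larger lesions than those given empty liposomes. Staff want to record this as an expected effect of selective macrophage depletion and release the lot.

**Possible cause:** The acceptance gate may contain two populations. In inflamed skin, Ly6G+ cells that are unlikely to be monocyte-derived can express F4/80, CD68 and even a Csf1r reporter while looking mononuclear. They can dominate late lesions and help limit tissue loss. Clodronate can remove around three quarters of local CD11b+ cells, so emptying this gate does not demonstrate selectivity.

**Action:**

1. Add Ly6C and Ly6G to the test. This is the essential change. Choose 1A8, as RB6-8C5 recognizes both proteins.
2. Within CD11b+ singlets lacking CD19, CD90 and NK1.1, count Ly6C+Ly6G− and Ly6C+Ly6G+ cells per lesion in both treatment groups. Percentages alone can hide a parallel loss.
3. If both fall, record "depletes Ly6G+ and Ly6G− myeloid cells."
4. Before attributing the larger lesions to macrophages, compare anti-Ly6G and isotype treatments. Use CX3CR1 reporter mice if identity remains doubtful.

**Limits:** The complete phenotype and protective role are known from one viral model and may differ in bacterial lesions. If Ly6G+ cells are rare in your controls throughout the infection, this explanation does not apply.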